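Dissolution tests are meant to predict how much of a drug will be absorbed. A drug embedded in an acid-resistant polymer can beat ordinary crystals at the standard pH of 5.8, yet lose that advantage at pH 5, which a fed monkey's intestine can reach. It probably crystallizes while trapped. A ranking obtained at one setting need not hold at another.

Exercise

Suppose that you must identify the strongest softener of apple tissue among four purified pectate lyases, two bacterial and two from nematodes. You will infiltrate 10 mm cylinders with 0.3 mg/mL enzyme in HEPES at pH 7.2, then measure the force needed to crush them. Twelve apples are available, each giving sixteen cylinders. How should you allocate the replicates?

Solution

Before counting cylinders, notice that unlike candidates receive just one condition. Those whose best range lies nearby gain an advantage that repetition cannot average away. The lyases replace the formulations, and HEPES replaces the test fluid. Twelve apples could give a very precise underestimate of an acid- or alkali-preferring enzyme. The drug must face whatever pH the gut supplies, whereas you can suit each candidate.

In leaves, the infiltration pH can determine whether a lyase macerates, so a shared buffer partly scores the fit between enzyme and buffer. Apple needs its own test, especially as its acid may shift the pH.

First measure each enzyme's activity on polygalacturonate from pH 3.8 to 10. Dialyze portions into its optimal buffer and into HEPES, matching protein and calcium. From every apple, assign four cylinders per enzyme: one for each preparation, and one for each final dialysate alone. Treat apples as twelve blocks, compare each preparation with its matching control, and report each rank with its pH.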